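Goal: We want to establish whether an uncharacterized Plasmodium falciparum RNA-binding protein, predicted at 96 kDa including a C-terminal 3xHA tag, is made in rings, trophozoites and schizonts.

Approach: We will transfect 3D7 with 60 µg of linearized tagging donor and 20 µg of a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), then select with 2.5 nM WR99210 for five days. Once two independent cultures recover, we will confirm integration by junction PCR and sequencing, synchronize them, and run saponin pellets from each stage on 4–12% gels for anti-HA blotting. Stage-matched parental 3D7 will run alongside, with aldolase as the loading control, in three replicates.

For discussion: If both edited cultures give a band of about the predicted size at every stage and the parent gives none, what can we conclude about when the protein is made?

Our Cas9 carries the same 3xHA tag as our protein, and parental 3D7 has neither. A clean parental lane therefore rules out antibody cross-reaction with ordinary parasite or red cell proteins, but cannot tell us which introduced protein produced the band.

Full-length Cas9 should run at around 165 kDa, well clear of 96 kDa on these gels. The risk is a fragment, generated in the parasite or during saponin processing, that runs near our predicted size. Cas9 expressed across the cycle could then give exactly the pattern described. A strong upper band would warn us, but its absence would not fully exclude breakdown.

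We might expect the plasmid to be gone after only five days of WR99210. However, that treatment selects the parasites that carry it, and episomes are lost gradually afterward. Each recovered culture could contain edited parasites that have lost the plasmid, edited parasites that retain it, and unedited carriers. Our junction PCR could come from one group while the HA signal comes from another. Sequencing establishes that a correct fusion exists in the flask, without showing that it is translated. Two independent cultures and three replicates share this weakness, and aldolase only checks loading.

The ring lane has a further ambiguity. A trophozoite or schizont contains much more protein than a ring, so a few older parasites left after synchronization could supply a faint band. Even a true ring signal could be protein inherited from the preceding schizont, because a blot measures what is present rather than when it was synthesized.

The band may well be our protein, but we can be confident that this comparison alone would not establish its production at any stage. We should clone the edited lines and do the time course on clones that have the correct integration, are negative for Cas9 by PCR and are sensitive to WR99210 again, checking stage purity by smear at each harvest. If the band persists in those clones, we can conclude that the protein is present in rings, trophozoites and schizonts, leaving the timing of its synthesis open.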